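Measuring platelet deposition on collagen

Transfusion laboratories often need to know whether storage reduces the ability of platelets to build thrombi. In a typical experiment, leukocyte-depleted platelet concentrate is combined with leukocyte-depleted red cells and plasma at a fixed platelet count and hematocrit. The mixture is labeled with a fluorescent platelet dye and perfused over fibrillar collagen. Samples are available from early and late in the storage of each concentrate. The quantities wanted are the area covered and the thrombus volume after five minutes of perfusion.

The standard procedure is to rinse, fix and image the deposit. Before using it, consider whether the readout depends on blood still being present. Neutrophil migration around thrombi does: the cells slow down and lose their upstream preference after washout or when flow stops, so they must be tracked during whole-blood perfusion. Here the leukocytes have been depleted, and the readout is the amount of material deposited by a set time. Ending thrombus growth at that moment is exactly what is wanted, and the standard procedure applies.

1. Coat all channels with the same collagen preparation and block them with albumin, so that surface differences do not resemble storage effects.
2. Choose one wall shear rate γ for all samples. For a wide, shallow channel of width w and height h, set the flow to Q = γwh²/6. At 1,000 s⁻¹, a 1 × 0.1 mm channel needs 100 µL/min.
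3. Perfuse for exactly five minutes. In this example, load 0.5 mL plus the dead volume.
4. Rinse with buffer containing calcium and magnesium for a fixed time, just long enough to clear the red cells. Do not exceed the perfusion rate, and exclude bubbles, which can strip off aggregates.
5. Fix promptly with paraformaldehyde, then rinse out the fixative.
6. Collect confocal stacks at predetermined positions, away from the inlet and side walls, with identical settings throughout.
7. Apply one thresholding rule to all images. Calculate coverage as platelet-positive projected area divided by field area, and volume as the number of positive voxels multiplied by the volume of one voxel.
8. Average the fields within each channel, and compare early with late storage within each concentrate. The concentrate is the independent replicate.

Report the shear rate, perfusion time and rinse conditions alongside the results, since the measurement describes the platelets that remain firmly attached under those conditions.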